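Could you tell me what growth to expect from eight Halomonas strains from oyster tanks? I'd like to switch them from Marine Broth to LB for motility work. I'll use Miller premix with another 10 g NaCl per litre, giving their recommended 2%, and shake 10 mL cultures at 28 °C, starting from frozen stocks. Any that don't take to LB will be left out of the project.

Your decision to drop a strain would rest on a recommendation made for a different broth. Such figures describe the organism and the medium together, and may not hold once either is replaced. With Halomonas, switching to LB often raises the NaCl requirement, though we don't know why. Several of your eight may grow well, but others could stay clear and be dropped needlessly.

A clear tube at 2% wouldn't show that LB lacks a nutrient, as most failures of that kind respond to NaCl alone. I'd start at 8%, where you can expect roughly four fifths of strains to grow. Miller premix already provides 10 g per litre, so add 70 g. Keep your 2% recipe as the fallback, and inoculate Marine Broth to check viability. Give them 14 days, since some won't appear overnight, then subculture in the successful LB and note its salt level for each strain.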